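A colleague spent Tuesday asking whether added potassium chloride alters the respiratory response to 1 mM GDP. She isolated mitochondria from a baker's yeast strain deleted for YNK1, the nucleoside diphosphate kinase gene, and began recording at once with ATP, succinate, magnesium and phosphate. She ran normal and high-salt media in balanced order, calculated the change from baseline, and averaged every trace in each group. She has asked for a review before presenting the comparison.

The analysis can stand. With fresh wild-type mitochondria, the opening GDP response can be several times the later ones, and it must be kept apart because balancing cannot cancel it. That response depends on the kinase turning ATP and GDP into GTP and ADP. Her strain lacks the enzyme, so there is no such stimulation to lose and no reason to set the first trace aside. Balanced order is adequate for gradual aging on ice. She should keep every trace and present the difference between mean responses with its uncertainty.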